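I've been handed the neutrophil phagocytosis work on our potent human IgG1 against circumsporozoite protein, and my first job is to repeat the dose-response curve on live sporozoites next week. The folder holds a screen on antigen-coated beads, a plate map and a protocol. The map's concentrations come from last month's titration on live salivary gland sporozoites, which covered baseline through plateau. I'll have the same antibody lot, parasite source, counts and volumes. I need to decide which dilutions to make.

I should use the plate map as written. Concentrations become suspect when they are carried over from coated beads, which can need far more antibody than living sporozoites do. Had these come from the bead screen, I would start near its detection floor and dilute through three to four logs, centering on low ng/mL. But this range was established on live parasites under my conditions, and it already spans the whole curve. I'll make the same dilutions, include the usual no-antibody control, and run the repeat.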